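A nematode larva that won't stain with an antibody seems to lack the protein being sought. It may simply be sealed. Its cuticle must first be partly digested, and strains need very different digestion times, for unknown reasons. A time that suits one strain can leave another falsely blank.

Chemists meet something similar when they break cellulose into sugars. An hour in strong acid suffices for fine powders, but leaves some coarse grades partly undissolved, probably because acid soaks into them slowly. Glucose then reads low. In each case, a procedure proved where entry is easy gets trusted where it may not be.

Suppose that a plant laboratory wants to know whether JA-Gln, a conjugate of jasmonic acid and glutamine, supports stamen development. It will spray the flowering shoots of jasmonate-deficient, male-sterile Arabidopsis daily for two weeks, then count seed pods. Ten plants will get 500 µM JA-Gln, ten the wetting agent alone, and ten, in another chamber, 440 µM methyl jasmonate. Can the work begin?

Here too, a treatment must cross a covering, and a failure to cross will resemble a failure to act. The closed bud surrounds the anthers as the cuticle surrounds the worm's cells. The easy case, however, is now a different chemical: methyl jasmonate is volatile, while conjugates are polar and nonvolatile. An active compound could be declared useless.

Indeed, methyl jasmonate sprays rescue reliably, free jasmonic acid poorly, and JA-Ile, the established hormone, hardly at all, probably for lack of access. Finding a conjugate in ground-up flowers doesn't show that it reached responsive anthers. The laboratory should first spray at least six plants with 500 µM JA-Ile, alongside its two controls. If that fails, as expected, application inside buds is a reasonable, untested alternative. Only when JA-Ile rescues reproducibly should JA-Gln be judged, by exactly the same route.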